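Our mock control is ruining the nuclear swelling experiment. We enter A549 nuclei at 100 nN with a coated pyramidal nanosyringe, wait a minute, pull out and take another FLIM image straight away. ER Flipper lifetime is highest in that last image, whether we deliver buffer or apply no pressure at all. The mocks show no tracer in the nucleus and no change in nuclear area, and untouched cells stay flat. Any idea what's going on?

Your mock is most likely reporting withdrawal of the needle. Pulling a pyramid out of the nucleus appears to stress the envelope and connected ER again, raising lifetime without any injection. I'd consider these causes in order:

- The tip may be pulling membrane, though that mechanism is uncertain. Look for adhesion dips or long plateaus in your retraction curves. Renew the antifouling coating, clean between cells and try withdrawing at 0.2 to 0.5 µm/s, but even a well-coated pyramid can cause the rise.
- The response to entry may still be building. Leave the needle in for three minutes while imaging. If lifetime rises anyway, shorten the dwell and use the lowest force that reliably enters.
- Withdrawal may shift the focus or remove short-lived background from the probe. Compare the same ER region away from the tip, and repeat the movement over bare glass.

The quickest test is to withdraw after 10, 60 or 180 seconds, with about five mocks each, then image for five to ten minutes. A peak that follows withdrawal implicates retraction, while one at a fixed time after entry implicates puncture.

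For the swelling experiment, take your measurement before pulling out. Enter, let the lifetime settle, record a new baseline, then inject and image with the needle still in place, against time-matched mocks. If you need readings after withdrawal, switch to a sharpened cylindrical probe (1 µm aperture, 50° bevel) and repeat the mocks. It loads the cell more locally, and lifetime should stay level or fall slightly on retraction. If entry alone still swamps the effect, use hypotonic medium as a needle-free comparison, bearing in mind that it swells the whole cell.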